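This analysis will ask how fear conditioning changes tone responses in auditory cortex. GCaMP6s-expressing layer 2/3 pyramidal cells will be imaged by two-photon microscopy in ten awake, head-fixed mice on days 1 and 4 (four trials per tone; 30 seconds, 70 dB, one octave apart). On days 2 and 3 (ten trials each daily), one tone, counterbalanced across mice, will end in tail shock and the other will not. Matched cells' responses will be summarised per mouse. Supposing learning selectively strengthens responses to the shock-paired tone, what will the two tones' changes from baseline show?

Your day 4 measurement will reflect both what the mice learned and how much they have heard the tones. Counting baseline and ten trials per tone on each conditioning day, each tone will have played for about twelve minutes before the final session. In awake mice, repeated exposure to long tones tends to reduce layer 2/3 pyramidal responses, partly through increased inhibition, and this habituation carries over between days.

For that to change the picture, it only needs to be comparable to the learning effect, which is likely with this exposure. As a rough illustration, if habituation leaves 60% of the original response and learning multiplies the paired response by 1.5, the paired tone ends at 90% of baseline and the unpaired tone at 60%. Learning has selectively strengthened one response, yet neither has risen. Equal exposure and counterbalancing protect the comparison between tones, but they don't remove habituation from either tone's change from baseline.

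Fear could also generalise to the unpaired tone, or alter arousal during the final session. With an octave of separation and the selective learning you are supposing, I would expect that to narrow the gap somewhat without erasing it.

I would therefore expect responses to the unpaired tone to fall clearly, while responses to the paired tone stay near baseline or fall less. A net increase is possible if learning outweighs habituation, but you shouldn't require one. Use each mouse's paired-tone change minus its unpaired-tone change as the main result, which should be positive. A flat paired response would not mean that learning had no effect, and the unpaired decline would not by itself show learned safety. To separate those explanations, add mice that hear the identical tone schedule without shocks.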